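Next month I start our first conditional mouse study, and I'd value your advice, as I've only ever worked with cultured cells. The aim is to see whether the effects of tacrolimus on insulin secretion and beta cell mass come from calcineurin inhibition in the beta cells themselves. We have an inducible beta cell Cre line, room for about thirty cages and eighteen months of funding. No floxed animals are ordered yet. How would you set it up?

I'd delete calcineurin B1 (Ppp3r1, also called Cnb1) in adult beta cells, then ask whether that mimics tacrolimus and whether the drug has any further effect. Losing this subunit disables all the catalytic isoforms. Order the floxed line now and confirm your animal approval covers it, since cryorecovery and two generations of crosses can take nine months.

Breed Cre-positive flox/flox mice to flox/flox mates to get four groups: knockouts and Cre-negative littermates, each on vehicle or tacrolimus. Plan on 10 to 12 per group, refined by a pilot, with ten cages for breeding and twenty for staggered cohorts. Balance the sexes, randomise and analyse blind.

Give everyone tamoxifen at eight weeks, typically 75 to 100 mg/kg daily for five days, then wait three to four weeks and confirm deletion in islets from spare mice. Include a tamoxifen-treated Cre-only group, particularly if yours is MIP-CreERT, whose growth hormone minigene affects islets.

While breeding, pilot tacrolimus in the same background, starting around 1 mg/kg daily for three to four weeks and aiming for whole-blood troughs of 5 to 15 ng/mL. Have an experienced colleague teach you dosing and islet isolation on these animals.

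Measure glucose tolerance with insulin sampling before and after treatment (six-hour fast, 2 g/kg glucose). Beta cell mass and isolated islet secretion need separate pancreases, so allocate mice in advance. Check weight and glucose weekly, and start treatment before knockouts become overtly diabetic, when further damage would be hard to detect.

If knockouts resemble treated controls and tacrolimus adds nothing, that supports beta cell calcineurin as the target. Test this as a genotype-by-treatment interaction. Further deterioration suggests incomplete deletion, another target or another tissue, and an insulin tolerance test will help reveal peripheral effects. Should the knockouts decline too quickly, treat their islets with 10 to 30 nM tacrolimus soon after deletion to answer the secretion question in culture.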